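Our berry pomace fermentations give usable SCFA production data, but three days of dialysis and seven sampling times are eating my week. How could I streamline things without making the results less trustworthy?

I'd cut to three sampling times and try 24 hours of dialysis.

1. Keep 0, 6 and 24 hours, adding 48 if your pomace is still fermenting. Take time zero from every bottle, because acids can survive dialysis and blank subtraction alone counts them as production. Recalculate old results using only those points to check that the conclusions hold. Keep fuller sampling if you need rates or lag times.
2. Dialyze cold and stirred against 50 to 100 volumes, with at least three or four changes and the same membrane. Check that residual glucose, fructose and organic acids approach your three-day levels.
3. Prepare one large, freeze-dried batch per pomace, keeping independent digests where you need to estimate preparation variability.
4. Freeze supernatants and analyze them together.

Before switching, ferment one digest dialyzed both ways with the same inoculum, since polyphenol retention may change too. Compare changes from time zero, minus the blank's change. Keep your donor numbers, blanks and inulin control.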